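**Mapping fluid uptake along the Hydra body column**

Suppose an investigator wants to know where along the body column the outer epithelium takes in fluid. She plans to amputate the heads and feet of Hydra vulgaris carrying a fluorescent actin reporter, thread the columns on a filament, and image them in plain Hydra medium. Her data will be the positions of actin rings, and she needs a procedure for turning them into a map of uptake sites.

An actin ring appears where the cell surface raises a macropinocytic cup, which encloses surrounding fluid as it closes. Rings can mislead when a drug-induced increase is read as extra uptake. In intact Hydra, GdCl3 can markedly increase cups without detectably increasing vesicles labeled by a short pHrodo dextran pulse.

The columns here are threaded and untreated. Cups are frequent in this preparation, and they engulf dextran as they close, so the rings can be read directly as sites of fluid uptake.

To build the map, image the epithelial surface along each column at constant settings, keeping track of which end bore the head. Mark the center of each ring, and record its position as a fraction of column length. In a time series, follow each ring across frames so that it is entered only once. Group the positions into equal segments, divide each count by the surface area imaged there, and summarize the columns individually before averaging.

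The investigator should proceed with ring scoring and report the result as the distribution of uptake sites in threaded columns.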